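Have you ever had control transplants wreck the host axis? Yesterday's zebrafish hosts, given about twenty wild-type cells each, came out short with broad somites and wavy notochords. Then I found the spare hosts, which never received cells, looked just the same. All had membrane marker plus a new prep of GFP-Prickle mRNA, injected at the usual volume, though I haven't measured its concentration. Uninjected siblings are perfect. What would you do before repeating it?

The likeliest culprit is too much GFP-Prickle. Your spare hosts clear the transplantation, and short axes, broad somites and wavy notochords are the classic convergent extension defect, which excess Prickle causes just as loss does. The usual volume of a new prep can deliver a very different dose.

Before transplanting again, I'd do the following:

- Measure the new RNA, alongside the old prep if any remains. Use a fluorometric assay if you can, since leftover nucleotides inflate absorbance readings, and check for a single band of the right size on a gel.
- Calibrate the drop in oil on a stage micrometer. A diameter of about 124 micrometres is 1 nl.
- Titrate within one clutch, using about thirty embryos per group. Try yesterday's dose, a half, a quarter and an eighth, keeping the volume and membrane marker constant. Do this even if the concentration looks normal, because capping efficiency varies between preps.
- Include uninjected and marker-only groups, plus the old prep if available.
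- Image some at your experimental stage, then score axis length and somite width at six to ten somites and body shape at 24 hours.

Choose the lowest dose that gives readable anterior membrane puncta in notochord or neural cells while leaving the axis normal. Bright fluorescence throughout the cytoplasm or all around the membrane suggests you're still too high.

If the marker-only embryos are also short, reduce that RNA and recheck the injection volume. If you see cell death or assorted malformations even at low Prickle doses, reprecipitate or remake the prep. If no dose is both visible and harmless, inject one blastomere at the 16 to 32 cell stage. Scattered expression largely spares the axis and makes it easier to tell which cell owns a punctum.

Leave yesterday's transplants out of the polarity analysis, since the host tissue was already disturbed. Once you have a working dose, freeze single-use aliquots at minus 80 and keep setting aside those spare hosts every session.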